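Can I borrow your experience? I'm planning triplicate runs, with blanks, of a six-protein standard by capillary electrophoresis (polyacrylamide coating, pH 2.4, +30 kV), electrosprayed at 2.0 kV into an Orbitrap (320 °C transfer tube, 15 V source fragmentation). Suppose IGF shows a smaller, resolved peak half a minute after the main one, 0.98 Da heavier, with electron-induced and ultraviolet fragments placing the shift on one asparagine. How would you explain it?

Capillary electrophoresis separates molecules in solution by charge relative to drag, and your neutral coating suppresses both electroosmotic flow and sticking to the wall. So migration time tells us about the molecule in the capillary, while mass and fragments describe it after spraying.

A gain of 0.98 Da fits an amide becoming an acid, and both fragmentation methods put it on one asparagine. That points to deamidation, giving aspartate or isoaspartate. At pH 2.4 the new carboxyl group is mostly protonated, but its slight ionisation trims the protein's positive charge. At +30 kV, that form should arrive a little late, as yours does.

Could the 320 °C tube or the 15 V source fragmentation be making it? Those act after the separation, and ions pass through in roughly milliseconds. Anything formed there would appear at the parent's migration time and follow its peak shape. It couldn't produce a resolved peak thirty seconds later, so this species was already distinct in the capillary. The same separation rules out mistaking the parent's carbon-13 isotope peak for a modification.

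I'd explain it as a minor, singly deamidated form of IGF present in your standard solution, modified at that asparagine. That is a common result of protein production, storage or handling. Report the site, and estimate its share from its peak area over the sum of both IGF peaks, averaged across your three runs.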